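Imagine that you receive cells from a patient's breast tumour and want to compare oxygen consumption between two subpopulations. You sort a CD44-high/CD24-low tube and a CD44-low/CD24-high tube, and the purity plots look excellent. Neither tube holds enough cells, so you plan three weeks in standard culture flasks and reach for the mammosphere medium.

That bottle could cost you the comparison. When transformed mammary cells attach in it, the stem-like fraction can make epithelial, CD24-high descendants within a fortnight, while the other fraction dies. Surprisingly, DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone can keep both true to type for about a month. Laboratories disagree on how widely this applies, and patient cells may differ. So grow both fractions attached in each medium for fourteen days, examine survival, shape and CD44/CD24 staining, and expand only in a medium that preserves both.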